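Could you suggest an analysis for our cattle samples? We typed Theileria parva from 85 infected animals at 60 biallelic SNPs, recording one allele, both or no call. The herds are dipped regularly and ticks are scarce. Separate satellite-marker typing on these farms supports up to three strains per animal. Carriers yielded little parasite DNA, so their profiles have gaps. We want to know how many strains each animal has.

Use THE REAL McCOIL's categorical method with maxCOI at 3, matching your independent typing, and M0 at 2. Extra headroom carries a risk. When mixtures are rare, a loose bound can assign many strains to a single-strain sample lacking any heterozygous calls. Profiles with many gaps or minor alleles are most vulnerable, so watch your carriers.

That evidence comes from malaria simulations, so check by varying the cap and starting value. Discount homozygous animals whose estimates leap, and raise the cap only if heterozygosity in animals reaching it supports more strains.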